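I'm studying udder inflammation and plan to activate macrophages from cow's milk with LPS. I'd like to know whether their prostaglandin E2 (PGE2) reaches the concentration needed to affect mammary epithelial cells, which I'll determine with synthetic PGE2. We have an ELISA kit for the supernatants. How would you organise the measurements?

Your threshold comparison needs absolute values. One PGE2 kit can read notably higher than LC-MS/MS on mouse marrow macrophages after Pam3CSK4, although labs report differing results, so check your bovine cultures. Send halves of four activated supernatants for isotope-dilution LC-MS/MS and assay the rest yourself. Neither method is the proven winner on accuracy, so give both an activated, indomethacin-treated supernatant with and without a known PGE2 spike. Recalibrate and repeat after any missed spike. Unless your kit recovers it and matches on the samples, use ELISA only for big changes and judge the threshold by spike-checked LC-MS/MS.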